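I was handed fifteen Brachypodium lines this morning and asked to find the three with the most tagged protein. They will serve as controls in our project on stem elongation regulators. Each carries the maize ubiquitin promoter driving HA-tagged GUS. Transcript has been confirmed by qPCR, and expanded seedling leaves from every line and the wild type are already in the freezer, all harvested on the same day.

The protein carrying the tag here is GUS, a stable bacterial enzyme that accumulates readily in leaves. That settles my choice of material.

I would hesitate if these lines expressed one of our regulators. A transcription factor can be transcribed throughout the plant yet be cleared so quickly in leaves that the blot is empty. For that, I would sample where its native gene peaks and follow up blanks by giving living cells MG132. GUS is a routine leaf reporter, so I have no reason to sacrifice shoots for their apices or to make protoplasts.

I'll use the frozen leaves. I will grind them cold, extract in SDS buffer, load equal total protein and probe with anti-HA, looking for a band near 70 kDa that is missing from the wild type. Using an unsaturated exposure, I'll normalise each band to a total protein stain. Then I'll repeat the strongest candidates with fresh extracts and pass on the three that stay highest.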